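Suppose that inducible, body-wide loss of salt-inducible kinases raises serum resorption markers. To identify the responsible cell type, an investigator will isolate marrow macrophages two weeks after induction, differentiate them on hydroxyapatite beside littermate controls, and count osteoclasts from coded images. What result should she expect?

Biased counting is the usual concern, but the images are coded. Less obviously, the two samples reach a common test from different environments, and physiological states often outlive their causes. Cultured rat fat responds to angiotensin II or not according to the hour of collection, probably because a signalling protein fluctuates.

Here the earlier environment is a mutant body, which may prime or enrich precursors. With these kinases, she should expect extra osteoclasts, inviting her to name the osteoclast lineage as responsible.

That inference is unsupported. Deletion in culture changes neither differentiation nor resorption detectably, so the entire excess may be imported from the animal. She should use floxed CreERt2 and Cre-negative mice never given tamoxifen, exposing each preparation to vehicle or 300 nM 4-hydroxytamoxifen for 72 hours before RANKL. If deletion is efficient by immunoblot but produces no Cre-dependent increase, action in other cells is the better explanation.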